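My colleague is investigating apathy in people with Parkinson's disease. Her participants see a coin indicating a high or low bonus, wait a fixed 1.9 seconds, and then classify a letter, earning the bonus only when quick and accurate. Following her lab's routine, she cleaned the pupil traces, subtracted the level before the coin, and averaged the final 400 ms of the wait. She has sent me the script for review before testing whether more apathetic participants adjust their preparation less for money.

The cleaning can stay, but I would change the main outcome. A well-motivated participant could score near zero on her high-minus-low contrast. Preparation tends to arrive shortly before it is needed, and pupil size registers it late, so an insensitive measure could be mistaken for indifference to money.

She should estimate dilation speed around the letter instead. For each person and bonus, she can run a linear regression of the averaged trace on time in seconds, covering roughly −700 to +300 ms, or to +200 ms if the letter could cause a light reflex. The high-minus-low difference in slopes is then the score to relate to apathy. Her baseline subtraction will not alter it.

Support for that exact interval is narrow, and patients may have different timing. She should fix its start from the last rise in the overall average before examining bonuses or apathy, inspect linearity, and try neighbouring intervals. She should also check that individual scores agree between odd and even trials. Her existing average belongs in a secondary analysis, and neither measure fully separates effort from arousal.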